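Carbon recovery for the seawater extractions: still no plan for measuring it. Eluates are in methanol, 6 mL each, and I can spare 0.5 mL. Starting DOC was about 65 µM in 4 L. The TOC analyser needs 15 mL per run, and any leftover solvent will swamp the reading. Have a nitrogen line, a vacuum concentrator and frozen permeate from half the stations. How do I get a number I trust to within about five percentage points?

I'll dry three 150 µL aliquots of each eluate, redissolve them in water and measure their DOC. Each represents 100 mL of seawater, so in 20 mL, complete recovery would read 325 µM. Five percentage points is then 16 µM, equivalent to only about 13 nL of methanol, so drying matters most.

- I'll use a glass syringe and vials combusted at 450 °C for four hours, checking total eluate volumes by weight.
- I'll dry under nitrogen at 35 °C, add 200 µL of ultrapure water to release trapped methanol, and dry again in the concentrator.
- Each residue gets 20 mL of ultrapure water and ten minutes of sonication, then HCl to pH 2 for a non-purgeable organic carbon run.
- Three methanol blanks and any cartridge blank go through the same steps.

Percentage recovery is 100 times the blank-corrected reading divided by five times that station's measured starting DOC. I want triplicates within 3% and starting DOC good to 3%, checked against seawater reference material.

Blanks have no residue to trap solvent, so one aliquot per trio gets an extra wetting and drying cycle. I'll try one station first and extend the drying if that aliquot reads lower.

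The permeates are only a rough cross-check, since methanol from cartridge conditioning can inflate them.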